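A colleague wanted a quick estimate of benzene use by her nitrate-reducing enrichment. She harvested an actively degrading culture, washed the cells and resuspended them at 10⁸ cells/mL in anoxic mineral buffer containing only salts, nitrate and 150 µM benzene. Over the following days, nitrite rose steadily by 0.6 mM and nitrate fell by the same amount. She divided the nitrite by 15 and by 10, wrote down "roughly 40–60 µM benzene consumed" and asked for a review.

Her estimate is reasonable. The thing to ask of this calculation is whether anything besides benzene could have supplied the electrons. When a mixed enrichment is heavily diluted into vitamin-supplemented medium, other community members can grow first, apparently on the additives, and make several tenths of a millimolar nitrite before any benzene is used. Dividing that nitrite by a yield reports degradation that has not happened.

Here, the cells were dense, washed and already active, and benzene was the only donor in the buffer. There were no additives to support such a phase, so the ordinary conversion applies.

Complete oxidation of benzene releases 30 electrons, and reducing nitrate to nitrite takes two. That gives 15 nitrite per benzene, or about 10 when some carbon becomes biomass. The matching nitrate loss shows that little nitrite was reduced further. Thus 600 µM divided by 15 gives 40 µM, and divided by 10 gives 60 µM. She can report the range as written, labelled as an estimate from nitrite.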